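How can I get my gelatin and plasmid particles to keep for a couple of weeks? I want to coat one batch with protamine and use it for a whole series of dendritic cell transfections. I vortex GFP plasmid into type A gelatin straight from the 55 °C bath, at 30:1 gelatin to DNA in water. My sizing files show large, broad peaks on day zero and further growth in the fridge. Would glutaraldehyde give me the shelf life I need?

Fix the day-zero particles first, because stabilizing them would only preserve a poor batch. Adding DNA at 55 °C tends to double the diameter or worse and greatly broadens the distribution.

Keep dissolving at 55 °C, but equilibrate your gelatin (3 mg/mL) and plasmid (100 µg/mL) at 37 °C before they touch. Pipette the DNA into the same volume of gelatin and vortex at top speed for a minute. You want 150–200 nm with polydispersity around 0.2. Measure size and zeta potential across 20:1 to 100:1 to confirm that your ratio sits just clear of neutrality, where particles aggregate.

Skip the glutaraldehyde, which could react with your DNA. Instead, put the assembled particles through four rounds of 55 °C for 30 minutes and 0 °C for 5 minutes, then coat them. They can then hold their size for a few weeks at 4 °C, whereas uncycled ones may grow within days.

Support for this is limited to one gelatin at 30:1, so size your stock before each use and check transfection against a fresh, uncycled, coated batch.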